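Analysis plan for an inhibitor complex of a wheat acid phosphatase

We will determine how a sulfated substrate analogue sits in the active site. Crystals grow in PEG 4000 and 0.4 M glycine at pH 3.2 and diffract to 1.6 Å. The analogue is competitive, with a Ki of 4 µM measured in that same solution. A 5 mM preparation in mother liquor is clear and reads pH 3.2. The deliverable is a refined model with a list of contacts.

Charged analogues can fail to appear when crystals grow at a pH where inhibition is weak, which calls for soaking at a more inhibitory pH. Here, binding is already tight in the growth solution, so we will soak directly in mother liquor. At 5 mM ligand, the optimistic occupancy estimate, [L]/([L] + Ki), exceeds 99%. We will retain the same buffer, pH and ligand concentration during cryoprotection, collect data and confirm the whole analogue in an omit map. Refinement and contact analysis will then proceed normally.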